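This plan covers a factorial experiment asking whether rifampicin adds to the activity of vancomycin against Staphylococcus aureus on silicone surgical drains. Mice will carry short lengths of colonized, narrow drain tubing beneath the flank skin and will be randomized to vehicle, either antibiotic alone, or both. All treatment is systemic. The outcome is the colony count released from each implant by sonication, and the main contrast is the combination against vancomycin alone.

A count from a sonicated tube includes bacteria from its interior, whether or not a drug ever reached them. Under the skin, nothing flows through the tube, and tissue and immune cells obstruct it. Sheltered survivors could therefore dominate the counts in all four arms and conceal a real advantage of the combination.

**Implants.** We will cut the drain into uniform 0.8 cm lengths and halve each along its long axis before adding bacteria. The halves will be coated in serum overnight, incubated with about 10⁶ cells/mL for 90 minutes at 37°C, and rinsed. Spares will be plated to verify even attachment.

**Surgery.** In every arm, the exposed inner surface will face down, touching the underlying tissue. The surgeon will correct flipped or overlapping halves before closure.

**Timing.** Dosing will begin when untreated counts level off. Day three is provisional, since that estimate applies to mice immunosuppressed with dexamethasone.

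**Model check.** A small pilot will compare vehicle with intraperitoneal vancomycin at 55 mg/kg twice daily for five days. If counts do not fall, we will investigate drug access with whole and halved tubing before inferring tolerance. The benefit of halving is not well quantified and may differ between drugs.

**Analysis.** Orientation and plugging will be recorded at removal. Each mouse will contribute one value, the mean log10 CFU of its implants. Each regimen's log reduction will be the vehicle mean minus that regimen's mean. The added effect of rifampicin will be the vancomycin mean minus the combination mean. A group sampled before dosing will show whether bacteria were killed or merely held back, and the experiment will be repeated on separate occasions.

**Scope.** Conclusions will concern biofilm in contact with tissue and will not establish that either regimen clears an enclosed drain.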